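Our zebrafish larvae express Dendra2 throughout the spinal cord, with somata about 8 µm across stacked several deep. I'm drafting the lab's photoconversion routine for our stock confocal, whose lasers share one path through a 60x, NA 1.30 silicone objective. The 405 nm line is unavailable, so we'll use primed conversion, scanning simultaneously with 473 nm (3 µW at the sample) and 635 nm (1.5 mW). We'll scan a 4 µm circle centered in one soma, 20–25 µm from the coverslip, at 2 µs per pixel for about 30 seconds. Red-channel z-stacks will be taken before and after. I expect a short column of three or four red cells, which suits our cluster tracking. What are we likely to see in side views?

The expectation of a column rests on the two beams sharing a path, so that they overlap above and below the focus. Overlap permits conversion there, but whether neighboring cells turn red depends on the dose they receive.

In silicone oil, NA 1.30 corresponds to a half-angle of about 68°. With a filled pupil, the cone's radius is therefore roughly 10 µm at the target soma's upper and lower edges, and 20 µm at the centers of the next cells. Scanning a large field would erase much of this dilution, because every plane would receive a similar total exposure. Here, however, the scanned circle has a radius of only 2 µm. The time-averaged intensity of each beam falls to about 4% at the soma's edge and 1% at a neighbor's center. Primed conversion needs both colors, so below saturation its rate falls more steeply still. The primed state's millisecond lifetime lets successive pixels contribute, but these averages already allow for that.

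Saturation is the strongest argument for a column, since neighbors keep accumulating red protein after the target is exhausted. Yet the light reaching each neighboring plane is shared among many cells, so overexposure should produce a faint, broad halo rather than several comparably bright somata. An underfilled pupil would weaken the confinement, but even an effective NA of 1.0 gives a radius of about 8 µm one cell away. Severe aberration is unlikely at 20–25 µm with silicone immersion.

Diffusion also matters. Over 30 seconds, soluble Dendra2 will circulate through the scanned region and fill the soma, but it will not cross into adjacent cells.

Side views will therefore most likely show one red soma, somewhat elongated by the imaging point spread function, with at most faint signal in its neighbors. I would revise the routine to treat each exposure as labeling a single cell, and build clusters by centering and converting each of the three or four somata in turn.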